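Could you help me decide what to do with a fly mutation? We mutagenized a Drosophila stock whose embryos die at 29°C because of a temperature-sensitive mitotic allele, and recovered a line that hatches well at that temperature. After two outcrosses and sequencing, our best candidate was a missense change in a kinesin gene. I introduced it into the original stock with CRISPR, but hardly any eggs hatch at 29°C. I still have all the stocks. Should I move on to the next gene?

Keep this candidate until you have tested it slightly cooler. Your screen selected a whole genome, and helper variants can persist through outcrossing. Without them, a real suppressor may improve mitosis yet leave nearly every embryo dead at 29°C.

1. Test the original stock downward from 29°C in 0.5°C steps until some eggs hatch. A small gain should show there.
2. Revert the candidate in the recovered line, and introduce it into wild type to measure its cost.
3. Before scoring further, fix your temperatures: that threshold, 29°C and every step between. Half a degree can matter.
4. Run independent edited lines beside the original and recovered stocks throughout. Measure temperature at the collection plates, and keep the shift's stage and duration constant.
5. Divide eggs hatched by eggs laid for each female, compare within temperatures, and report them all. If the candidate alone lowers hatching, compare the double mutant with the product of the single-mutant viabilities.

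Rescue only at cooler settings means partial suppression. Move on only if reversion changes nothing and the edit fails even near the threshold.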